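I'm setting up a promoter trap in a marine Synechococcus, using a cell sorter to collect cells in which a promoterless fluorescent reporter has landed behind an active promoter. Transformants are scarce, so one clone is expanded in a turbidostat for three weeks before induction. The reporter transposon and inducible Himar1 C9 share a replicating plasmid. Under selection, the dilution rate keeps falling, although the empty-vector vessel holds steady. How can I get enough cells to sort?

Use the most active transposase your cells can tolerate for all three weeks. Background C9 activity may be destroying plasmids or essential genes, and running longer would compound those losses. Rebuild with Himar1 E137K, retaining glutamine 131, under both promoter and riboswitch control. Offset its lower activity by inducing more cells.

Support for this comes from Chlamydia, so verify it with a full-length selective run beside empty vector. If growth still declines while transposon-only and transposase-only controls thrive, reduce translation or try Q131R alone or wild type.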